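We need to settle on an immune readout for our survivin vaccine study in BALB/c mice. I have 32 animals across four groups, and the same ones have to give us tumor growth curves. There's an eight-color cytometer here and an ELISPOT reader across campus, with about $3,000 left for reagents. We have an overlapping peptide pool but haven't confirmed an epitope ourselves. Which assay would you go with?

I'd use IFNγ ELISPOT with your overlapping pool, since survivin responses are likely to be small and it needs no known epitope.

- Use fresh spleens on one common day, before controls reach their tumor limit, so all 32 mice give comparable growth curves.
- Plate 250,000 to 400,000 cells per well in triplicate overnight, with each peptide at 1 to 2 µg/mL, plus matched DMSO and ConA controls.
- Allow four or five plates, including a pilot, which should fit your budget. Dried plates can cross campus whenever convenient.

If you need survival curves, or the endpoint falls long after vaccination, run ELISPOT on blood about a week after boosting, accepting fewer wells. Intracellular staining is better for separating CD4 from CD8 responses, so freeze spare splenocytes to follow up strong responders.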